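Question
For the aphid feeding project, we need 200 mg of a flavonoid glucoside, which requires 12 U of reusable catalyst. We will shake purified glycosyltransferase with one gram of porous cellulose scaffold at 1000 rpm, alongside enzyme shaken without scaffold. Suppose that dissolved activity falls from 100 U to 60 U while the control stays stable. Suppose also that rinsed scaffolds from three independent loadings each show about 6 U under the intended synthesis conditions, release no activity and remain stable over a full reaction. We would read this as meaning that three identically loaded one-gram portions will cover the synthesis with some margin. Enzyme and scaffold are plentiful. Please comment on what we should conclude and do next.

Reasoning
The figure that needs thought is the gap between the 40 U leaving solution and the 6 U appearing on the scaffold. Porous cellulose shaken at 1000 rpm is a moving solid surface as well as a support, so it could inactivate enzyme in ways that your scaffold-free control would miss. It could also bind enzyme in poor orientations or slow substrate diffusion through its pores. Your data don't distinguish these explanations, and treating the missing 40 U as working catalyst would be a mistake. However, you have sized the synthesis from activity measured directly on the rinsed scaffold, so all those losses are already counted. With plentiful materials, explaining them would not change your decision.

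Could the 6 U itself mislead you? Pores can hold free enzyme that looks immobilised and later washes away, but your scaffolds were rinsed and release no activity. The cosolvent often needed for a flavonoid could weaken the enzyme, but you measured under the intended synthesis conditions. Gradual inactivation or breakdown of the support is answered by stability over a full reaction, and a lucky preparation is unlikely when three independent loadings agree.

Cellulose can also adsorb flavonoids, and the nucleotide released during glycosyl transfer can inhibit such enzymes. Any effect of adsorption on the rate is already included in your measurement, though, and nothing in the stable full reaction points to serious inhibition. Neither gives a reason to revise the amount of catalyst.

Finally, loading a larger mass in one vessel could change mixing and binding, but you propose repeating the same one-gram preparation. The activities should therefore add, giving about 18 U against a requirement of 12 U. Two portions would leave no allowance, whereas three can lose a third of their activity and still suffice. The results don't establish how many reuse cycles you will get, but this synthesis does not depend on that number.

I am confident that your reading is sound. Use three identically loaded one-gram portions and go ahead with the 200 mg synthesis.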